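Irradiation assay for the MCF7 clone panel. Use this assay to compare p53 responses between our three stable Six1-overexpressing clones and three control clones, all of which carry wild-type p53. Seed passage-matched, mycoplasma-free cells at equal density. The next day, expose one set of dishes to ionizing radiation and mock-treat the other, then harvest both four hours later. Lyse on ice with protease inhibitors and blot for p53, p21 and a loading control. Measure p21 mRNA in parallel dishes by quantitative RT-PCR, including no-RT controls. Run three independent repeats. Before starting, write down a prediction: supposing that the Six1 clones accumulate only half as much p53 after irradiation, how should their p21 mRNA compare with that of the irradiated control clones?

I start from p21 being a direct transcriptional target of p53. Four hours after irradiation, its mRNA should largely reflect recent p53 activity, so less p53 should mean less transcript. I wouldn't expect strict proportionality, because some p21 transcription is independent of p53 and its high-affinity response elements can approach saturation. Saturation would have to be nearly complete at half the normal p53 level to erase the difference, so I think it is more likely to narrow the gap.

What else differs between the groups? Each clone has its own history, although three per group makes a consistent chance difference less likely. Six1 may also be far above the level that tumours reach. That could limit how far I generalize the result, but the prediction already takes the halving of p53 as given. To overturn it, excess Six1 would have to raise p21 by another route strongly enough to compensate, and nothing here points to that.

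Then I ask whether the normalization really cancels. A reference transcript would need to fall by roughly as much as p21 to hide the effect, which is unlikely for a sensible housekeeping gene and would show in Ct values at equal RNA input. Dividing each clone by its own mock is less safe. If Six1 lowers basal and irradiated p21 alike, fold induction could look unchanged even though there is less transcript. The question compares irradiated samples directly, so I would put all samples on one common scale and report fold induction separately.

My written prediction is that irradiated Six1 clones will have less p21 mRNA than irradiated controls, at a rough estimate half to three-quarters as much, while still showing induction over their own mock dishes. The p21 protein should shift in the same direction, and the assay can go ahead as planned.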